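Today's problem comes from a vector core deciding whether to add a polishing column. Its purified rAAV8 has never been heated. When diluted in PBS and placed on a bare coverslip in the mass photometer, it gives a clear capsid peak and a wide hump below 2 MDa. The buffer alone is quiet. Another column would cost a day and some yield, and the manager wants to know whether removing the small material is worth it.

Look to the left of zero before you buy any resin. Negative masses record particles leaving the surface, and unheated rAAV8 leaves bare glass readily. Those brief visits appear to generate broad low-mass signals of both signs. The quiet buffer proves little, because this background needs capsids. You could purify all week and still see the hump.

Count events in the capsid window and its negative mirror, and divide the negative count by their sum. A value approaching one half tells you that nearly every landing is reversed. Now heat a spare aliquot to just above 60°C, where these capsids tend to stick. If that fraction falls along with both the positive and negative humps, suspect the surface. Don't subtract either the heated trace or the mirror image to get a purity figure. Heat can also release DNA, so check any new genome-sized peak with nuclease.

Then settle the purchase by running the original stock in sedimentation velocity at 230 and 260 nm. If nothing trails the capsids, this hump gives you no reason to add a column.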